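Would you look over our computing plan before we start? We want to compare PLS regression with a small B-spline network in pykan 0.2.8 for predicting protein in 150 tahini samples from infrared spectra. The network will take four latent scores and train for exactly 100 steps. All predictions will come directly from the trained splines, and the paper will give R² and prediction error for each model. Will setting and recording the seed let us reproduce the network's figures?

A quick, single-run result would give false assurance if it described an equation converted from your network. On tahini spectra, that conversion can deliver excellent or useless equations under one seed, which is why such work calls for repeats within and across seeds, with every equation saved and validated for accuracy and fidelity.

Your predictions, however, come straight from the splines, so the step that varies never takes place. An unconverted network trained for a fixed number of steps reproduces with ordinary seeding, and you can expect the same R² to more decimals than you would print. You have no need for a batch of same-seed reruns, and no equation whose fidelity needs scoring.

Fix the sample split and use it for both models. Derive the preprocessing and latent scores from the calibration samples, set the seed before creating the network, and train for your 100 steps. Then evaluate both models on the held-out samples and publish the figures with the seed, step count and software version, as you intended.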